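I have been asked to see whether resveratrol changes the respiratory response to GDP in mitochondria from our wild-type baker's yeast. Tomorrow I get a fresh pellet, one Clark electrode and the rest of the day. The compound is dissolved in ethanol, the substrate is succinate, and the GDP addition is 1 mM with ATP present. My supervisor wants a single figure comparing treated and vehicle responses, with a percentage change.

Before I assign aliquots, I need to decide what happens to trace one. Fresh yeast mitochondria can give about 2.3-fold stimulation once, then about 1.25-fold for hours. After baseline subtraction, that first response is worth about five later ones. As one of three ethanol controls, it would manufacture close to 60% inhibition. As a resveratrol run, it would suggest activation. Counterbalancing cannot help, since this pellet has only one first trace.

So I am committing now to leaving it untreated and giving it its own panel. Every file will carry its time since isolation.

My chamber will contain 2 mM magnesium and 10 mM phosphate, with nothing that blocks phosphorylation. I will put in 2 mM ATP ahead of the 5 mM succinate to settle the baseline.

Some 15–30 minutes after trace one, I will begin ethanol runs and take the post-GDP slope minus the pre-GDP slope for each. The resveratrol stays capped until two successive differences agree within our electrode's usual repeatability.

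Could I just go to lunch instead? I cannot count on that, because time and run order have not been disentangled. The pattern is also known from only one lab and strain, so I need to see ours level off.

Then I will run ethanol and resveratrol in balanced blocks, followed by a final ethanol check. With a signal near 50 nmol O/min/mg, I will choose the number of blocks from the plateau scatter. Only those blocks enter the percentage, which is 100 × (mean treated increment/mean ethanol increment − 1).

If the small response makes me doubt the pellet, 1 mM ADP after GDP should bring it to roughly double baseline. I can also confirm that carboxyatractyloside removes the stimulation, but only after everything else, since residue in the chamber would suppress later responses.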